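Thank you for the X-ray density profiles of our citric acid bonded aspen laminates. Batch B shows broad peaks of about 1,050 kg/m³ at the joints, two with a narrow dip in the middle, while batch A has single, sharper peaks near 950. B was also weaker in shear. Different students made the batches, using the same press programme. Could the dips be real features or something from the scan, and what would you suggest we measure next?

The dips are probably real. Citric acid soaks into and softens the veneer faces, so pressing can leave two dense bands with a starved or partly open joint between them. That would fit B's lower shear strength, although a tilted specimen or wavy joint can also split a peak.

I'd first ask whether B's student coated both mating faces. With citric acid alone, two coated faces can bond much worse than one pressed against bare wood, and might also explain the paired bands. It isn't clear whether placement or the doubled dose is to blame. B may also have been wetter at pressing, which increases densification, delays cure and lets steam open the joints. Next would be heavier application or longer soaking, which drives acid deeper and can embrittle the wood. I'd check in this order:

- Examine a razor-cut edge under a stereomicroscope, matching joints to the profile. Gaps or bubbles at the dips would largely settle it.
- Rescan those specimens, carefully aligned and turned 90° about the thickness axis. Dips that persist at the same depth are very likely real.
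- Inspect the shear fractures. Pale, clean faces suggest poor cure or contact, while dark, crumbly wood suggests excess acid, though dark brown alone is normal.
- Compare both students' lay-up, concentration, pickup, waiting time and drying, plus final panel thickness.

Then press a small panel by each method, weighing the sheets at every stage and logging core temperature. If B had coated faces meeting, also try it with one per joint. A longer plateau near 100 °C for B would call for more drying, while higher dry pickup would call for less solution. If the dips remain unexplained, try micro-CT across one joint.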